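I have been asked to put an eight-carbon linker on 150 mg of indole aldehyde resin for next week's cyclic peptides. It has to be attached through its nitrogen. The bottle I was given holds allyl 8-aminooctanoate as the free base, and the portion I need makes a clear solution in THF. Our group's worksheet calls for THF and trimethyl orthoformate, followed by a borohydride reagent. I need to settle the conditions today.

A hasty plan would treat this linker as a free amino acid and change solvents needlessly. Unprotected ω-amino acids barely dissolve in THF, so they call for 3:2 acetic acid/methanol, where plenty of 3 Å sieves can give roughly triple the loading that orthoformate does. But mine is an ester, and it has already dissolved. I have no need for that acidic mixture, and no reason to assume the advantage of sieves carries over. I will follow the worksheet: form the imine in THF with orthoformate, reduce, wash and measure the loading.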